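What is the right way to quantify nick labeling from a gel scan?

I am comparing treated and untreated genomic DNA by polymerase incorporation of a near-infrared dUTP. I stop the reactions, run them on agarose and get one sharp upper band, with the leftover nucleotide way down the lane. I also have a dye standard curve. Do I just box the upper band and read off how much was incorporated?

Dye-dUTP stocks can include fluorescent impurities that land in the same place as genomic DNA on agarose. Your box may therefore contain both real labeling and contamination, however distant the leftover nucleotide is. The curve converts both into apparent incorporation, which also flattens the treatment effect.

Redo the reactions and **put each through a P30 gel-filtration spin column before loading**. Include no-DNA and no-polymerase tubes with the usual amount of dye, and run those with and without the column. The cleaned versions should show almost nothing. If they still glow, clean again.

Next, subtract the no-polymerase band from your sample and divide by (in-gel standard slope × micrograms in the band, measured after cleanup). Check linearity using treated and untreated DNA mixed at constant mass, and quote relative values, as one nick can pick up multiple dyes.

The problem is documented only for CF680R-dUTP and some Atto680-dUTP lots, so test whichever batch you own. You can go without the column if your uncleaned controls are trivial next to your weakest band.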